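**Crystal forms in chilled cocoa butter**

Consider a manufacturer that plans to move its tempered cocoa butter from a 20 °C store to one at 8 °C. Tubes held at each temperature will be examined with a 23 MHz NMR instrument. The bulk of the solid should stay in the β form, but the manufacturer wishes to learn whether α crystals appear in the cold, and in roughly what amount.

Chilled butter may contain a little real α, but a three-term fit with one fixed sinc would obscure it with false α worth about a fifth of the signal.

Instead, record about 100 µs of free induction decay and CPMG echoes spanning the liquid decay. Fit non-negative amplitudes to restricted distributions. For α, take 20 functions exp[−½(t/T)²], linearly covering T = 11–13 µs. For β/β′, take 40 functions exp[−½(Bt)²]·sin(At)/(At), linearly covering A = 0.145–0.190 µs⁻¹, with B optimised from 0.06 µs⁻¹ and then fixed. Append 100 logarithmically spaced exponentials per range for further β/β′ (17–45 µs), semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s). Express each class, with β/β′ pooled, as a share of total amplitude.

Success is not guaranteed. The method removes most of the excess α, but some can remain, and it offers no gain in α-rich samples. Its advantage is established for only one butter at 0–25 °C on one 23 MHz instrument. Use it for a semi-quantitative comparison, and confirm any small α increase by diffraction before choosing the store.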